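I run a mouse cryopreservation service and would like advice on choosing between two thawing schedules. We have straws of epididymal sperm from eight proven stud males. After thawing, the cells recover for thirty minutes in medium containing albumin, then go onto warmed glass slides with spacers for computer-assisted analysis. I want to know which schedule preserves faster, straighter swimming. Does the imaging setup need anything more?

Your usual slides should serve. I would ask for a coating, validated on fresh ejaculated cells, if you were filming sperm recovered after mating, because albumin fails to keep their heads off glass. Your straws hold epididymal sperm, which never met the accessory gland secretions thought to cause that stickiness, and albumin is normally enough for them.

Thaw one straw per male under each schedule, alternating the order. Hold recovery time, concentration and stage temperature constant, and review the tracks routinely. Compare percent motility, straight-line velocity and linearity as paired differences within males.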